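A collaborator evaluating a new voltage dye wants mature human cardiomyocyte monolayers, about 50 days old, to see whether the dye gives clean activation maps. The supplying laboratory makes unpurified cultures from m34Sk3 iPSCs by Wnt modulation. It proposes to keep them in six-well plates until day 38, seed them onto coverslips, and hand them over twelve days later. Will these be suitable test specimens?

The customary approach is to mature cells first and mount them shortly before use, but here it spoils the specimen. Such cultures, replated on day 21 or beyond, form largely separate clusters, perhaps because the cardiomyocytes have lost the ability to organise into connected pathways. Conduction is slow, with disordered waves or missed beats, and these faults outlast a twelve-day recovery. The collaborator could attribute the ragged maps to the dye.

Cultures transferred by day 18 conduct uniformly, so the coverslips should be seeded first and the ageing done on them. Between days 12 and 18, after coordinated beating appears, dissociate with TrypLE at 37°C for 5 minutes. Plate on Matrigel in RPMI/B27 supplemented with 10 µM Y-27632, using the same day for every batch, and keep undissociated wells for comparison. Shortly before delivery, map spare coverslips with an established dye at 60 and 100 beats per minute to confirm smooth wavefronts and one beat per stimulus.

For this request, seed on day 16 and deliver those same coverslips 34 days later.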